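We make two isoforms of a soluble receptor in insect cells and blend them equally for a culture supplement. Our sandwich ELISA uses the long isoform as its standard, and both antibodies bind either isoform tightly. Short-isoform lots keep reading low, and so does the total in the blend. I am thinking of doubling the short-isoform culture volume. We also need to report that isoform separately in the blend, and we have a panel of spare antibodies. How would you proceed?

The usual practice is to let one standard serve both isoforms, but tight binding by each antibody does not guarantee equal detection after capture. An isoform can read severalfold low and pull down the blend's total, even with excellent dilution linearity. Keep your culture volume unchanged for now.

Your priority is matched standards. Purify each isoform from your insect-cell process, quantify it by A280, and fit four-parameter logistic curves from one plate in sample matrix. Check parallelism, then compute apparent over known concentration for the short isoform on the long curve. A ratio outside your tolerance of one rules out sharing. Remeasure each lot against its own isoform.

For the blend, use a short-specific antibody if you have one. Otherwise capture both, mask the long isoform with unlabelled antibody, wash, and add labelled detector. The blocker must remain on the long isoform, leave the short one quickly, and compete with the detector, so your panel must distinguish them. Screen that entire sequence by biolayer interferometry. Titrate until long isoform alone reads blank, then verify short-isoform recovery at several blend ratios.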